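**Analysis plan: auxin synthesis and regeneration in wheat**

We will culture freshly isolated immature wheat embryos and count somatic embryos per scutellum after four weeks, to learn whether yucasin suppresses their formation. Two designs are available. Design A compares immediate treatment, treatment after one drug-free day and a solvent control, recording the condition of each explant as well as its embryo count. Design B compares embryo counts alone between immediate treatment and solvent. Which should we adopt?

Design A is better, because B would give dead and developmentally blocked explants the same zero. Immature Arabidopsis embryos all die on yucasin applied straight after dissection, but remain assayable when it starts a day later. In wheat, both the risk and the remedy need checking.

We will split one batch, replate every group on day 1, and count survivors at one week and at scoring. Zeros from dead or unchecked tissue will be classed as inconclusive. If only immediate treatment kills, we will base the analysis on the delayed group and its control.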